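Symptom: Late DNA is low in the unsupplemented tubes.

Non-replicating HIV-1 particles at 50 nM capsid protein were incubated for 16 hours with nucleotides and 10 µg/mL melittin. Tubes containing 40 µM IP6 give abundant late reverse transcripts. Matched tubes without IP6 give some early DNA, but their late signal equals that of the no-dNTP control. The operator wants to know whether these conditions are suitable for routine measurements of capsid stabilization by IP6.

Action: Divide late copies with IP6 by late copies without it, and accept the large ratio as evidence that the assay is working. Report it as a lower bound, since the denominator is at background. Capsids lacking IP6 are expected to fail before reverse transcription finishes, which reduces late products more than early ones.

The conditions would need another look if late DNA persisted without IP6. That can happen when there is enough melittin to admit nucleotides but too little to expose the IP6 requirement, possibly because remaining membrane supports the core. The boundary is around 2.5 µg/mL at this particle input, although the evidence is thin and preparations may differ. In that situation, you would test higher doses with and without IP6.

Here the dose is about four times that boundary, and the unsupplemented late signal has already fallen as far as it can be measured. Nothing suggests that the cores are being sheltered. Keep the melittin at 10 µg/mL, hold the particle input constant, and proceed with your usual replicates and controls.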